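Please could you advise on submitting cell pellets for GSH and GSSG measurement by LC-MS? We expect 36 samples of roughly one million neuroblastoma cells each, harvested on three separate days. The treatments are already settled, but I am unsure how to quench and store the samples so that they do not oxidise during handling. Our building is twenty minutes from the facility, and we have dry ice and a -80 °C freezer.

I would block the thiols with N-ethylmaleimide (NEM) at harvest, since freezing alone does not prevent artefactual oxidation and even a little greatly inflates GSSG. Confirm first that the facility can measure the GSH-NEM adduct. If not, use their cold acid extraction protocol immediately at harvest.

1. Working with a few samples at a time, remove the medium and rinse quickly with cold PBS containing freshly added NEM. About 10 mM is a reasonable starting point.
2. Cover with more NEM in PBS for about five minutes, then scrape, avoiding trypsin.
3. Spin at about 500 g for three minutes at 4 °C, remove all liquid and freeze on dry ice. If the facility accepts extracts, scraping directly into cold 80% methanol after blocking reduces leakage losses.
4. Store at -80 °C, ideally for no more than a few weeks, and take all 36 over together on dry ice. Twenty minutes is no problem.
5. Request one randomised analytical batch, with isotope-labelled standards for both analytes added at extraction.

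Include every treatment on each harvest day, and keep parallel wells for protein or cell counts. Beforehand, send two or three spare samples, including one treated with diamide, to check that basal GSSG is measurable from a million cells and that an increase is detected.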